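Collagenase chops collagen IV into pieces that routine mass spectrometry searches overlook. Yet in tissue support sheets dissolved with this enzyme, collagen IV remains among the strongest signals, probably because its compact ends escape cutting and supply easily detected peptides.

Spiders kept for years in 95% ethanol at room temperature can likewise yield thousands of gene sequences from RNA. Dehydration probably slows decay, and overlapping scraps suffice. In both cases, the measurement probably needs only a small part to survive.

**Exercise**

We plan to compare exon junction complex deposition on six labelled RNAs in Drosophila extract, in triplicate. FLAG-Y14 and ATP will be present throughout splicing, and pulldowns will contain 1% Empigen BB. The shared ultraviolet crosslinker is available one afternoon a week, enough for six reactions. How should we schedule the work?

**Solution**

The timetable depends on whether a harsh step erases the signal, and compact, firmly held structures often outlast their surroundings. Here the detergent corresponds to collagenase or long storage, and the likely survivor is the complex's core. Since Y14 holds RNA indirectly, one might assume that every sample needs crosslinking, and spread the work needlessly over three weeks.

In human extracts, eIF4A3 closes around RNA with ATP, and MAGOH–Y14 locks it shut. This assembly withstands 1% Empigen without crosslinking, so Y14 recovers spliced mRNA, while merely recruited eIF4A3 washes away. The fly complex may do the same, but that needs checking.

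Book one afternoon for a pilot, using an RNA known to receive the complex. Compare mild buffer with Empigen, present during binding and every wash, each with and without irradiation. Include tag-only and intronless controls. If uncrosslinked spliced RNA stays well above both in Empigen, at a useful yield, run all eighteen reactions without the crosslinker.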